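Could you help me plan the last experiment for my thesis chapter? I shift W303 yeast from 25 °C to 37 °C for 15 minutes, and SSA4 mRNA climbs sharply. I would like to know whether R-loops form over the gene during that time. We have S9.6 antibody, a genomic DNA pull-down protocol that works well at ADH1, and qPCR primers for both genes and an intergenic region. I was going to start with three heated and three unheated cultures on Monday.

A pull-down from purified DNA reports only the hybrids that last through purification and digestion. Those at abruptly activated genes can be missed, probably because they are unstable, so a blank at SSA4 would be inconclusive however good ADH1 looked. Use R-ChIP, which crosslinks tagged RNase H1 at hybrids inside the cell.

1. Transform in tet-off FLAG-tagged yeast RNase H1 and, separately, empty vector. Keep both on 5 µg/mL doxycycline until 16 hours before collection.
2. At OD600 0.5, split each 25 °C culture. Give one half an equal volume of 49 °C medium and 15 minutes at 37 °C.
3. **Crosslink at the culture's temperature before centrifuging, because everything depends on this capture.** Treat 20 OD units for ten minutes with 1% formaldehyde in 100 mM potassium phosphate, pH 7.5. Stop with 0.27 M glycine, rinse cold and freeze.
4. Break the cells with beads in 1 mL lysis buffer (50 mM HEPES pH 7.4, 140 mM NaCl, 1 mM EDTA, 1% Triton, 0.1% deoxycholate, protease inhibitors). Sonicate, spin five minutes at 2,500 × g and set aside 2% for input.
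5. Bind to 25 µL anti-FLAG agarose at 4 °C overnight.
6. Wash twice in lysis buffer, twice with 360 mM NaCl added, twice in 250 mM LiCl ChIP buffer and once in TE.
7. Elute for ten minutes at 65 °C in TE containing 1% SDS. Digest with proteinase K in 250 mM NaCl for an hour at 42 °C, heat for 30 minutes at 65 °C and clean up.
8. Run qPCR, estimating percent input as 2 × 2^(Ct_input − Ct_IP).

Heated SSA4 should exceed unheated SSA4, the intergenic site and heated empty vector, which reveals the background caused by strong transcription. Do not normalize to ADH1, since heat may repress it.

Support for this approach across genes is limited, so run your S9.6 protocol alongside. You are measuring enzyme occupancy, and the enzyme can remove some hybrids. Back up a positive by checking that a related phenotype grows in a THO mutant and shrinks with excess RNase H1.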